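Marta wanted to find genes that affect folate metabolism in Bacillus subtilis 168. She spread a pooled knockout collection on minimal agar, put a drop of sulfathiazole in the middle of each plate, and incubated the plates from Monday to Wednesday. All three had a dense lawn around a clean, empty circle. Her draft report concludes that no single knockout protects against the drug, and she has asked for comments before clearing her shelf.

A lawn forms quickly where drug is scarce, while resistant cells nearer the centre can remain partly inhibited. With sulfonamides such as sulfathiazole, their colonies may need about a week, although two days generally suffices for other classes. Marta's empty circles are therefore inconclusive, however well they agree. She should repeat the plating alongside parent-only controls, prevent drying, and count colonies inside the circles for at least seven days. That timing comes from E. coli, so for Bacillus she should score when the library's excess over the controls stops rising.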